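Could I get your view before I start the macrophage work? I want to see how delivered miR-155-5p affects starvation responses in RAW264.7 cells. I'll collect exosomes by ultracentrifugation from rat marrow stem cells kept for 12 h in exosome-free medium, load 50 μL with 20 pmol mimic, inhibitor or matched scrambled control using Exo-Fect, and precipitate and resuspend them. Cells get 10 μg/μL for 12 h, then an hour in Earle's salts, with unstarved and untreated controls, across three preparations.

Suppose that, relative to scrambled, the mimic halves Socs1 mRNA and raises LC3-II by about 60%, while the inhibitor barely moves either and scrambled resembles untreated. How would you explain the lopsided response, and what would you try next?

I'll follow the RNA from its source. The stem cells may package their own miR-155, which could mask the inhibitor or add to the mimic. However, a given native miRNA usually averages well below one copy per vesicle, whereas 20 pmol is about 10^13 molecules. Even with poor loading, synthetic cargo should dominate. Scrambled exosomes also carry the native cargo yet resemble untreated cells, so I would dismiss this explanation.

During loading and precipitation, some RNA stays in the supernatant, some associates with vesicles, and some may pellet in Exo-Fect complexes. After uptake, much remains in endosomes or is degraded. The fall in Socs1 suggests that enough mimic reaches Argonaute, whatever carried it. The inhibitor could suffer greater losses, and it must bind most of the active miR-155 to show anything, so its delivery needs checking. I would also check the dose units, since 10 μg/μL is 10 mg/mL, implausibly high for exosome protein.

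Once in the cytoplasm, the two cargoes have very different opportunities. Resting RAW264.7 cells express relatively little miR-155 until inflammatory stimulation induces it. A mimic can raise that level enormously, while an inhibitor can only remove the little repression already present. At the final step, LC3-II is both made and destroyed in lysosomes, so a 60% rise could reflect faster formation or slower clearance.

My likeliest explanation is therefore low baseline miR-155 activity, with an effective mimic and little for the inhibitor to block. I would measure endogenous miR-155, then repeat after LPS priming, where the inhibitor should derepress Socs1 or a miR-155 reporter. A conventionally transfected inhibitor would distinguish poor delivery from lack of target. I would add bafilomycin during starvation to measure flux, and include an exosome-free loading mixture before crediting the vesicles with delivery.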